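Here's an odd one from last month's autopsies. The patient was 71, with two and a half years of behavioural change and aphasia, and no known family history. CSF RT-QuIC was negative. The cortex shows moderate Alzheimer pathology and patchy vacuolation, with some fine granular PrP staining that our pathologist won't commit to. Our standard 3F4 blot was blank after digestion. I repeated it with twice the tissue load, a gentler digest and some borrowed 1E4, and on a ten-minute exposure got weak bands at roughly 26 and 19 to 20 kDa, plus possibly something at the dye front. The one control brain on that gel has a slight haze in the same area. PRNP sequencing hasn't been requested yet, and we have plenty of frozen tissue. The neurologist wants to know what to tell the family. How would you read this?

I'd suspect variably protease-sensitive prionopathy (VPSPr), but this blot doesn't establish it. The course, negative RT-QuIC and preference for 1E4 all fit. Don't read the 19 to 20 kDa band as type 2, since type 1 and protease-sensitive abnormal PrP can also give it with 1E4 after mild digestion.

The main alternative is Alzheimer's or frontotemporal degeneration with residual normal PrP, which 1E4 can detect after gentle digestion, as your control's haze suggests. Genetic prion disease also remains possible without a family history.

1. Contact your national prion reference centre now, and send frozen tissue and blocks for blotting, brain RT-QuIC and histology review. Maintain prion precautions.
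2. Request full PRNP sequencing, including codon 129, with family consent and counselling.
3. Repeat on several regions at 0, 5, 10, 25 and 50 µg/ml PK with both antibodies and several controls, including type 1, type 2 and Alzheimer brains. Use Tris-Tricine gels and 0.2 µm PVDF to capture the smallest fragment. A ladder near 26, 23, 20, 17 and 7 kDa, absent from controls, strongly supports VPSPr. Bands fading in step with non-CJD controls suggest background. Clearly stronger bands that fade around 25 µg/ml, with 3F4 blank, could be protease-sensitive abnormal PrP, so check by phosphotungstate precipitation with and without PK against those controls.
4. Complete TDP-43 and tau staining, since frontotemporal degeneration could explain both symptoms and vacuolation.

The neurologist could say: "We found Alzheimer changes, but they may not explain everything. Some results raise the possibility of a rare prion disease, which needs specialist review. It doesn't spread through ordinary contact or caregiving, and genetic testing can check for an inherited form."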